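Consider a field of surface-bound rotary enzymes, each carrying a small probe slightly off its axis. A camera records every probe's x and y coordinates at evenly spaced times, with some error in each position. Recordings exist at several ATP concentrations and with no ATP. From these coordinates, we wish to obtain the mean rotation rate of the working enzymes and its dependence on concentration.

The natural first move is to pick out circular tracks and fit angle against time. To see its weakness, write the centered position as

z(t) = x + iy = r exp(2πiνt) + n(t),

where r is orbit radius, ν is speed and n is noise. A ring appears only when r well exceeds the noise, so choosing rings selects on radius and can exclude most rotors. If wide orbits are slower, the mean falls. Drag is a plausible but unproven reason. Scaling all speeds by one factor changes Vmax alone, leaving Km and fit quality intact. For small r, noise throws points across the center, so angle counting loses turns.

Now take the Fourier transform. The rotating term lands at +ν, taking the motor's direction as positive. Nonrotational noise has equal expected power N at both signs. Forward power is therefore F = peak + N, and reverse power is R = N. Their difference isolates the rotation without needing a ring, and should supply both selection and speed.

Accordingly, track every probe and remove pairs and jumps. Form S = sum(F − R)/sum(F + R), the directional fraction of power. Exclude drift by starting at the smaller of 10 Hz and 5% of typical speed, and stop at half the frame rate. Pauses dilute the peak, so fit a robust piecewise angle trend and retain the longest segment above one-third of maximum speed. A Gaussian fitted to its F − R is centered at ν.

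Initially demand S ≥ 0.15 overall, S ≥ 0.2 while spinning, and a Gaussian area of at least 80% of the difference area. By symmetry, ATP-free scores scatter around zero and mirrored thresholds estimate false positives. Tighten until almost no controls survive, average by concentration, and fit the kinetics.

Finally, compare both estimators on clean rings (at most 2% of points within r/3), then compare spectral speeds of rings and other rotors to measure selection bias. The derivation assumes sustained, mainly one-way rotation well below half the frame rate.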